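A flask of Bacillus buffered with 100 mM MES can make far less of its soap-like products than one buffered with MOPS at the same starting pH, possibly because of MES itself or an impurity.

Likewise, the detergent CHAPS, included to keep a protein dissolved, probably helps it unfold by binding its greasy interior, so a storage test at body temperature may begin with partly melted material. In both cases, a plentiful helper seems to change the outcome.

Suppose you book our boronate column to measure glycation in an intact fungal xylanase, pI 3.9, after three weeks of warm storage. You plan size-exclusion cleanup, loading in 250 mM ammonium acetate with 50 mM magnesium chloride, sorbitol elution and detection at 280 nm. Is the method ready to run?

Your plan also has an abundant ingredient that is never varied, and weak effects add up at such concentrations. Your counterpart to the buffer and detergent is the loading salt. With this enzyme it makes unglycated protein stick, possibly by masking repulsion from the negatively charged column, so you would overstate glycation.

Before booking, make up 100 mM ammonium acetate at pH 8.6 without magnesium, which still captures most glycated protein. Vary the salt with unstressed and stored samples, and choose the level that minimises unstressed binding while staying repeatable. Expect poor repeatability below 100 mM. Elute with 400 mM sorbitol in that buffer, and confirm that more releases nothing further.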